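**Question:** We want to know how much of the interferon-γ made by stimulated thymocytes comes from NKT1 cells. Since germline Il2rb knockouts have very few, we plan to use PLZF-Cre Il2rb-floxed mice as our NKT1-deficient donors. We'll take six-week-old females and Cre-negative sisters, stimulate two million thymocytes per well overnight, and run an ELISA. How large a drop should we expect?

**Best answer:** You are measuring a population's contribution by subtraction, with its removal taken on trust. Interventions seldom reach every member in time, and whatever is spared keeps working, so the contribution looks too small. Antibodies can clear nearly all of a mouse's neutrophils yet barely slow an implant's oxidative breakdown, possibly because the remaining few supply enough oxidant.

Your removal depends on developing iNKT cells losing the receptor, CD122, before they need it. If they don't, both sets of wells will contain NKT1 cells, and you could wrongly credit their cytokine to something else.

In fact, this cross has roughly normal iNKT numbers, stages and subsets, so expect no drop from missing cells. The probable reason is that PLZF-Cre deletion is rare at stage 0 and still incomplete at stage 3, while even deleted cells keep some receptor. Base your forecast on protein loss rather than promoter onset: genotype sorted cells from stages 0 to 3, and stain CD122 against stage-matched controls. For donors that really are short of NKT1 cells, use germline knockouts at four to six weeks, confirm that conventional thymocyte development is intact, and allow for their other cells lacking CD122 too.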